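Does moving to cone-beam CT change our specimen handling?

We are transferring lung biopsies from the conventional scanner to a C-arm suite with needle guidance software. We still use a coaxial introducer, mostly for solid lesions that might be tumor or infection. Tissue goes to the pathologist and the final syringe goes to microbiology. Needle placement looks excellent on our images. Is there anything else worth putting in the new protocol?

Cores and aspirates miss partly different cancers, whichever scanner guides the needle. Even well-placed cores can contain no viable tumor, so giving microbiology the entire syringe wastes a second chance.

Aspirate straight through the introducer after coring, just before it comes out. Keep the microbiology share sterile and send the rest in formalin for a cell block every time. Treat either specimen showing malignancy as positive. The block is the weaker test, yet adding it may halve your misses. Evidence is limited, so audit how many confirmed cancers appear only there.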